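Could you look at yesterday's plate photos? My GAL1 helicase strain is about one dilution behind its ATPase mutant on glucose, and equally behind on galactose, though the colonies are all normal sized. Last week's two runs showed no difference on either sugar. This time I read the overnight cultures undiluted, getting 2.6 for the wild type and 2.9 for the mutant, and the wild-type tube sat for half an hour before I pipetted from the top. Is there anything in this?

Probably not. I don't have the photos here, but what you describe sounds like fewer wild-type cells going onto the plates. The gap is the same with the promoter off and on, the colonies are normal sized, and two earlier runs showed nothing. A toxic helicase should give a wider gap on galactose, usually with smaller colonies.

The settled tube is the likeliest cause. Yeast sink appreciably in half an hour, especially if they clump, so pipetting from the top gives you fewer cells than you measured. The undiluted readings may have added to it, because 2.6 and 2.9 are well beyond the linear range of most spectrophotometers, and cultures of quite different density can read almost alike up there.

I'd leave this run out of the comparison, note why, and repeat it once with two or three independent transformants of each strain and an empty vector. Grow them in selective medium with 2% raffinose, if your strain grows well on it, so that induction is prompt. Vortex, dilute about 1:20 to get a reading between 0.1 and 0.5, and adjust everything to an OD600 of 0.5. Make fivefold dilutions, mixing at each step and again just before spotting, and put 3 to 5 µL from the same wells onto both sugars. Photograph after two and three days at 30°C.

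I expect the gap to disappear. If it persists on both sugars, plate about 200 microscope-counted cells of each strain on YPD and on selective glucose. Fewer wild-type colonies only on the selective plate would mean plasmid loss, while fewer on both would mean lower viability. If the colony counts match, OD is misleading you, perhaps through cell size, and you should normalize by cell number.

If all three strains grow alike, check expression by western blot after four to six hours in galactose before concluding that the helicase is harmless.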